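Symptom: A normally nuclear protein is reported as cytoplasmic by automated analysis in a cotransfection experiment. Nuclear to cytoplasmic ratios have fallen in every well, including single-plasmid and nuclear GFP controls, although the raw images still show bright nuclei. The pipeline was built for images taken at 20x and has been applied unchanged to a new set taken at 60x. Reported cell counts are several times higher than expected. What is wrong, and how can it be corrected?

The pipeline is almost certainly splitting each nucleus into several objects, because its size settings are in pixels. With the same camera and binning, nuclei at 60x are three times wider and nine times larger in area. The fragments inflate the count, and the "cytoplasmic" ring around each one falls partly on bright nucleus, pulling the ratio down toward one in every well.

To confirm this, overlay the nuclear and cytoplasmic outlines on a few nuclear GFP images. Several outlines within one nucleus settle the matter.

Check the pixel sizes in the metadata, then multiply all length settings by the scale factor, nominally three, and all area settings by its square. This includes diameter limits, smoothing, minimum distance between seeds, ring width and any background subtraction radius. If splitting persists, separate touching nuclei by shape rather than intensity, since chromatin texture is better resolved at 60x. Leave a gap of about 1 µm between nucleus and ring, exclude cells touching the border, and recheck thresholds and illumination correction.

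Alternatively, downsample copies of the images threefold and run the original pipeline, which is also a quick cross-check. If segmentation remains poor, Cellpose or StarDist usually handles nuclei well.

Accept the correction when counts match a manual count in several fields and nuclear GFP reads strongly nuclear again. Then reanalyze the whole set. The experiment should not need repeating.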